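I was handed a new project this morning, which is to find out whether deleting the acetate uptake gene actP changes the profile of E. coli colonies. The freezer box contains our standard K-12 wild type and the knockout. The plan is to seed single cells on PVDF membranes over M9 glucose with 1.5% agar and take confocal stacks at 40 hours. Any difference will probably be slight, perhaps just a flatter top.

If I am looking for a slight flattening, the control colonies have to be very much alike. What could spoil that? My first thought was that swimming is impossible on agar this stiff. But the cells will be sitting on the membrane, and flagellated cells can still travel there, perhaps through a film of moisture. I would get irregular colonies whose radial averages could bury the phenotype.

So strain construction comes first. I will delete *fliC* to eliminate flagellin, remake the *actP* knockout in that background, and treat plain ΔfliC as my control.

Should I also take out *flu* and *fimA*, since they switch on and off? No, colonies are reproducible with them present, and removing adhesins might change the very shape I am measuring.

I have no figure for how much the scatter will shrink, so I will photograph wild type beside ΔfliC at 24 hours and take height profiles. Once I see round outlines, agreement between directions and overlapping replicates, I can compare height, diameter and local slope at matched ages.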